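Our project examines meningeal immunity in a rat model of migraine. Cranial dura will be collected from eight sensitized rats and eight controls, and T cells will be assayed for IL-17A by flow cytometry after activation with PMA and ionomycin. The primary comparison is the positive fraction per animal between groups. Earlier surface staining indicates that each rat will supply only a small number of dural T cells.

Stimulation will precede digestion. Each undissociated dura will receive PMA, ionomycin and brefeldin A for 4 hours at 37°C, followed by collagenase D and DNase I, filtration and staining. In mice, activating already dissociated dural cells reportedly causes substantially more death, which would weaken estimates drawn from so few cells. That evidence is a single laboratory's unquantified observation and may not extend to thicker rat tissue. We will finalize the sequence after testing both on matched rat duras, judging viability, live T cell yield and signal over background.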